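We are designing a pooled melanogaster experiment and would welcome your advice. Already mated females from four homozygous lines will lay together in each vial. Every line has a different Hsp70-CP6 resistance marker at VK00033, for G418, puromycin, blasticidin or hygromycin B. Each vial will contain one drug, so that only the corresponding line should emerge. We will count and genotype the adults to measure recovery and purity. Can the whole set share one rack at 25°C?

Give the hygromycin vials their own rack and heat shock them during development. Homozygous hph flies with this cassette and site need that treatment for usable resistance, while the other three markers protect at 25°C. Pooling the lines does not remove the requirement, so uniform handling could leave you with three recovered lines and little or nothing of the fourth.

Twenty-four hours after adding the females, lower the hygromycin rack into a 37°C bath for 30 minutes, with the vials only three-quarters under water to help the mothers survive. Return it to 25°C, and repeat every two days for a week. Remove the females and rear their offspring for another two weeks.

Before pooling, titrate each drug against all four lines separately. The hygromycin series should be heated and extend at least from 35 to 65 µg/mL. Measure its recovery against heated solvent vials, because the bath itself can reduce yield. For each drug, choose the lowest dose that eliminates the other three lines without appreciably depleting the intended one.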